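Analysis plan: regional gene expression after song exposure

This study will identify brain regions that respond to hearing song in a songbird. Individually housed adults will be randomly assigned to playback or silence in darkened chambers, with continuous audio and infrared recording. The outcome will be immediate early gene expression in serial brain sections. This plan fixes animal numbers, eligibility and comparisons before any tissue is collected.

Eligibility will depend on measured stillness. Playback provokes hopping despite darkness, and hopping induces these genes around the song nuclei, so excluding only singers could inflate the auditory map.

We will test n/p birds per group to retain n, where p is the fraction remaining awake, silent and still. We provisionally expect to lose half or more of the playback group. Because that figure is weakly established, a pilot will determine p.

A blinded scorer will tally hops, steps and wing movements from one hour before the session to its end. One cutoff, derived from resting controls before sections are viewed, will govern both groups.

A region will count as hearing-responsive if eligible listeners exceed eligible controls. Song nuclei, auditory borders and adjacent movement areas will be measured separately. Induction in cerebellar lobule VI or the anterior striatum will trigger video review.

Movers will form a secondary group, with expression plotted against movement. We will report all exclusions and acknowledge that the retained birds may be the less responsive ones.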